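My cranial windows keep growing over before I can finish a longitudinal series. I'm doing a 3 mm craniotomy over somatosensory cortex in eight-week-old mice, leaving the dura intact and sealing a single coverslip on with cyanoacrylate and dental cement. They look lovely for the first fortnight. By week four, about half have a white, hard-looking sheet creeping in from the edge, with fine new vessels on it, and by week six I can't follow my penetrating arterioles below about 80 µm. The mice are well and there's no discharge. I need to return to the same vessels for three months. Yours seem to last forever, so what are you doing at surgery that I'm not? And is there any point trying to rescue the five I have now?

That sounds like bone regrowth, and the most useful change is to replace the single coverslip with a glass plug. A coverslip resting on the skull leaves a gap that bone readily grows into, especially in young mice.

Bond two 3 mm number 1 coverslips to a 5 mm one with UV-curing optical adhesive, avoiding bubbles and curing fully. Size the craniotomy for a snug fit and thin the surrounding bone so the rim sits flat. The plug should rest gently on the dura without blanching vessels; use just one inner disc if it presses too hard. Hold it down while cementing, and keep glue off the dura.

Inflammation also encourages regrowth, so clear the periosteum, drill in short bursts with saline cooling, rinse away all bone dust, and let bleeding stop before sealing. Dexamethasone at about 2 mg/kg before surgery is commonly used alongside normal analgesia. If the study allows, operate at 12 weeks or older, and choose arterioles near the centre.

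The other possibility is thickened dura, which looks like a diffuse, soft haze, whereas bone has a distinct advancing edge. Under two-photon imaging, both give second harmonic signal, but bone has small osteocyte cavities. The plug helps with both.

Rescue is worth trying where your target vessels are being covered, provided your vet and protocol allow it. Under anaesthesia, drill away the cement, lift the glass under saline, tease the sheet off with fine forceps, and fit a plug. Start with one mouse and stop if the sheet is firmly stuck, as tearing pial vessels defeats the purpose. Allow about two weeks for recovery and take a new baseline, since reopening can alter vascular responses. Save a vessel map first so you can find the same arterioles.

Where the centre is still clear, keep imaging. For those you can't reopen, surface measurements may still be useful, and a longer excitation wavelength with a red dye can recover some depth.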